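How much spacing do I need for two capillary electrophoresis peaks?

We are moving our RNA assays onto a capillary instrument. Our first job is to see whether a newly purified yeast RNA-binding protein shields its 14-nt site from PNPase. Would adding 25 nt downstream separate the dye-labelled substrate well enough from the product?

It would, but you might get no product peak. PNPase that has engaged a tail can degrade right through a short occupied site, whatever the detector.

Start with an RNA whose 3′ hydroxyl end lies 0–1 nt beyond the site. Measure its full-length peak area after digestion relative to a protein-only sample, with BSA, protein-dose and nonbinding-RNA controls. Look for the boundary later, using Dis3 on a separate tailed RNA.

The evidence is sparse and varies by lab, so try your long design in parallel to check.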